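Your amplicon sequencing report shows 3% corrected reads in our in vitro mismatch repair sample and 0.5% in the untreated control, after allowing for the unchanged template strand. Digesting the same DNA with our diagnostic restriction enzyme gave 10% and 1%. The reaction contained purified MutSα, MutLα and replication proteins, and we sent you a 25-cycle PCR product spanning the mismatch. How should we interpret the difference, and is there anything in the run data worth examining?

Both assays show signal above background, by about 2.5 points with sequencing and 9 with digestion. I'd provisionally favour the digest, assuming it was done on the plasmid, because PCR can undercount repaired strands. I can't establish the cause from these figures alone.

My first suspect is that the repaired strands still contain nicks or gaps, particularly if your reaction had no ligase. A break between the primers prevents amplification of that strand, while the restored restriction site can still be cut. Treat an aliquot with T4 ligase, filling gaps first with T4 DNA polymerase if necessary, and amplify it beside an untreated aliquot. Process the control identically, since filling can itself create apparent repair. A rise specific to the repair sample supports this explanation. A short amplicon excluding the original nick also helps.

Next, check the template strand allowance. Without a separate strand marker, corrected strands look identical to template, so 10% repair only moves that allele from 50% to 55%. The excess must be doubled to give the fraction of plasmids repaired, and slight amplification bias can swamp it. If your 3% is the undoubled excess, it represents 6% repair.

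In the run data, examine raw counts for both alleles, whether the control is near 50:50, depth, base quality and reads discarded by filtering. If you have a strand marker, look for switching between it and the mismatch, since PCR chimeras blur the assignment. Errors at neighbouring positions will show the noise floor.

The digest could also read high if the full-length band is saturated, so check a shorter exposure. If you digested the PCR product, repeat on the plasmid, because template strand copies also carry the site. Unrepaired plasmid can also break if your enzyme nicks one strand of the mismatched site, as PstI does with an extra T, and MutLα has nicked the other close by. Whether yours does this needs testing, so digest a reaction lacking only polymerase and subtract its value. Untreated and no-MutSα controls lack those MutLα nicks and would miss it.

To settle it, mix homoduplex into your substrate at 0, 5, 10 and 20% and run both assays, using triplicate PCRs of 15–20 cycles. Use whichever recovers those values, and include reactions without MutSα and without polymerase to check that the signal needs both mismatch recognition and synthesis.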